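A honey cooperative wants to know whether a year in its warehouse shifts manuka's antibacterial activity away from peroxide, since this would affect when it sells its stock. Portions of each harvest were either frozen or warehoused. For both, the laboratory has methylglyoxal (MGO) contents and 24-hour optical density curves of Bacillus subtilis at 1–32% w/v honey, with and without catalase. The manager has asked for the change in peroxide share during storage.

The natural first move is to credit peroxide with whatever catalase removes, then compare frozen and warehoused portions. To see why this can mislead, consider how the curves arise.

Sub-inhibitory manuka mainly extends lag, and delayed cultures usually reach normal density. The useful quantity is therefore the delay, D. Find when each well reaches 10% of the untreated maximum blank-corrected density, and subtract the time for broth with the same catalase treatment. List wells that never cross as over 24 hours and omit them from subtraction.

Suppose delays add, with H from the honey's peroxide, M from MGO and S from everything else:

D(honey) = H + M + S.

Catalase removes H, but it can also relieve part of the MGO delay. Call that part R:

D(honey + catalase) = M − R + S.

The difference, P, is therefore H + R. Because MGO can change during storage, R can change too, imitating or hiding a change in peroxide. Catalase-only and peroxide-spike controls contain no separate test of MGO, so they cannot supply R.

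1. Prepare artificial honeys matching the MGO of the frozen and warehoused portions separately.
2. Dilute them like the samples and run them with and without catalase, alongside untreated, catalase-only and sugar-only wells.
3. At each concentration, calculate R = D(MGO) − D(MGO + catalase).
4. Give each portion a peroxide share from roughly (P − R)/D(honey) to P/D(honey). If P does not exceed R beyond replicate error, no peroxide contribution has been shown.
5. Compare portions at the same concentration. If their ranges overlap, these data do not establish a shift.

Evidence for MGO rescue is limited, and the adjustment is unvalidated. It assumes additive delays and similar MGO behavior in real and artificial honey. Measure peroxide production directly in both diluted portions before advising the manager.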